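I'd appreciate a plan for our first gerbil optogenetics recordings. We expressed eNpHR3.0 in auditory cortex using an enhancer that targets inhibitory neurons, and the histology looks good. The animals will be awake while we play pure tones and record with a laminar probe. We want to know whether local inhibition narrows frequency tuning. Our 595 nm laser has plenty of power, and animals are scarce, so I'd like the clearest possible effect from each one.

Your best chance of a clear answer is a mild perturbation. In mice, heavy suppression of interneurons can extinguish sound responses and push cortex into bursting from which it does not recover. If that happened while you explored the laser's range, your later control trials would be affected along with the illuminated ones, and a real effect on tuning might disappear.

This hazard has not been quantified, bright light has given different results in different labs, and gerbils may behave differently. Build your own check into each session.

First, before the laser is ever on, record spontaneous activity and a reference tone set. You want sustained firing. If you see long silences broken by bursts, consider bleeding, heat from drilling, or too many penetrations.

Second, and most important, give short pulses without tones, beginning near the lowest output. Increase in small steps until spontaneous firing clearly rises, then lock the setting. Do not go higher to find the plateau.

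Third, express the population increase as 100 × (on − off)/off. The working range in mice is 25–100%, for which 1–3 mW/mm² at the surface can be enough. Recalibrate for your species and broader targeting. Equal brightness can produce very unequal silencing, so titrate each gerbil.

Fourth, repeat the reference recording with the laser off, and compare rates, burstiness, and tone responses with the originals.

Fifth, interleave lit and unlit tones, with illumination beginning 500 ms ahead of the tone and outlasting it by 300 ms. Subtract each condition's own rate in the 200 ms before onset, set negative values to zero, and compare tuning widths.

Finally, run the reference once more. If activity has changed persistently, unchanged tuning says little about normal inhibition, and you should repeat gently in an unexposed animal before considering more power. If it held steady, you can interpret the comparison, remembering that partial suppression can miss a real contribution.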